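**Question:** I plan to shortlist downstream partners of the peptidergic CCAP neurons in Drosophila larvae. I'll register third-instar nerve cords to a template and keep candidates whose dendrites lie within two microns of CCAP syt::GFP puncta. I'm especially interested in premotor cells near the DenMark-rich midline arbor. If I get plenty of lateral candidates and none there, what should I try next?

**Best answer:** Everything on your shortlist must pass through one filter, although the thing you're seeking comes in different kinds. Such filters drop whole categories while still returning respectable results. In mass spectrometry of RNA-linked peptides, a search expecting one phosphate on the RNA remnant finds matches but loses the two-phosphate form, which can be the commonest.

Your filter is syt::GFP, and the category at risk is clear-vesicle synapses. In CCAP cells the reporter probably goes mainly where dense-core peptide vesicles go. Lateral hits would therefore say little about its sensitivity at the midline, and you could discard real partners there.

Repeat the mapping with nsyb::GFP and peptide immunostaining in single-cell clones, keeping your distance cutoff. Treat DenMark-rich branches with nsyb::GFP but no peptide as possible synaptic outputs, and restore the candidates beside them. Then check that region by serial-section immunogold electron microscopy for clear-vesicle clusters or dense bars facing postsynaptic thickenings. Peptide-based gold labelling misses many peptide-poor profiles, so don't drop the midline candidates merely because you identify few synapses.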